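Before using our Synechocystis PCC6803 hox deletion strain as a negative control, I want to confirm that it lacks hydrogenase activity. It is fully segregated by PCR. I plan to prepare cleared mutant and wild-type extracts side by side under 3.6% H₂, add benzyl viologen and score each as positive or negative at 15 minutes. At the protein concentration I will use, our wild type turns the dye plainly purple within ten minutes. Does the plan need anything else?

The purple color appears as Hox passes electrons from hydrogen to benzyl viologen faster than the extract takes them back. In untreated extract, that net accumulation runs out at about 30 minutes, even in an anaerobic chamber. Anyone needing a sustained reaction should therefore desalt into anoxic buffer and add 2.5 mM reduced glutathione.

Your test is finished at 15 minutes, and your positive control is obvious by ten. A later plateau cannot change that yes-or-no answer, so the extra preparation is unnecessary.

Grow and lyse the strains together, and use equal protein. Keep both extracts away from air as you normally would, since even a brief exposure removes most of the initial activity. Include a hydrogen-free tube for each, so that any color from reductants in the lysate isn't credited to hydrogenase.

Go ahead with your existing assay. If the wild type shows clear hydrogen-dependent color and the mutant looks like its blank, conclude that the deletion strain has no detectable activity and use it as your negative control.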